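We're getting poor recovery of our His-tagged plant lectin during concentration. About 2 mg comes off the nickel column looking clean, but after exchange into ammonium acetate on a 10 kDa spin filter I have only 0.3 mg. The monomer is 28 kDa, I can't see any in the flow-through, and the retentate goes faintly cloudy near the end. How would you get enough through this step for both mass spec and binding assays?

Your lectin is most likely precipitating, given the cloudiness and empty flow-through. It is losing salt while becoming very concentrated at the membrane, and ammonium acetate may put it near its pI. I would split the prep and exchange only the small amount needed for MS.

For binding assays, dialyze or desalt most of the eluate into 20 mM HEPES with 150 to 300 mM NaCl, at about pH 7.5 or at least one unit from the pI. Do this promptly, since leached nickel can aggregate His-tagged proteins. If it is a legume-type lectin, include 0.1 to 1 mM each of calcium and manganese chloride. Concentrate only if necessary, in short spins with mixing between them, and stay around 1 mg/mL or below until you know its limit.

For denaturing LC-MS, set aside 10 to 20 µg and desalt it on a C4 trap or tip, with no ammonium acetate step. For native MS, pass 50 to 100 µg through a small desalting spin column into 200 mM ammonium acetate just before spraying, repeating if sodium adducts remain. You only need about 5 to 10 µM, or 0.14 to 0.28 mg/mL of monomer.

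To confirm where the protein went, spin the cloudy retentate and run the pellet, supernatant and an SDS rinse of the membrane on a gel. Protein in the pellet means precipitation, while protein mainly on the membrane suggests adsorption or deposited aggregate. Some lectins bind carbohydrate-based materials, so try a polyethersulfone filter if yours is cellulose, and choose polyacrylamide desalting resin over dextran for a glucose or mannose binder.

If it still clouds, screen small aliquots across pH, salt and 5 to 10% glycerol. Adding 50 to 100 mM of its cognate sugar can also help, but this must come out before binding assays. Measure concentration after a hard spin, because turbidity inflates A280, and use fresh soluble protein for binding rather than redissolved pellet.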